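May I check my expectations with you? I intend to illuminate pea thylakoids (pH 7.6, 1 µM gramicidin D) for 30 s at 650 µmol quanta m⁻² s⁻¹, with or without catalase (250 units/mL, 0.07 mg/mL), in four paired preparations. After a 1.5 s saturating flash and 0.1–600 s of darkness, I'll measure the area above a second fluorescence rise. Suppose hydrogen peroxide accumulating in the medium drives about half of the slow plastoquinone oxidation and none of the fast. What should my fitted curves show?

The area above your second rise reports how many electron acceptors, mainly plastoquinone, have reoxidised in the dark. It should therefore grow with the dark interval, with a fast phase followed by a slow one, and catalase should affect only the part that depends on peroxide it can reach.

One question is whether catalase could alter the kinetics simply as added protein. Your 0.07 mg/mL is only about 0.3 µM of a soluble enzyme, with no particular tendency to enter membranes or bind quinones. It would have to halve a reaction within the bilayer while sparing the fast phase, which is very unlikely at that concentration.

The other question is whether it removes peroxide quickly enough. With the usual unit definition, 250 units/mL gives a peroxide half-life of roughly a couple of seconds. That prevents much accumulation during the 30 s illumination and clears the remainder well ahead of a slow phase lasting tens to hundreds of seconds. The oxygen released is negligible beside that already dissolved. Peroxide that forms and reacts inside the membrane may escape the enzyme, but your supposition concerns the medium.

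Your paired curves should therefore nearly overlap at the shortest intervals, with the same fast amplitude and rate constant, and then separate, with the catalase curve lying lower. If peroxide and the remaining oxidation route act in parallel on the same plastoquinol, catalase should roughly halve the slow rate constant, doubling its half-time, and the curves should converge as reoxidation finishes. If recovery is far from complete at 600 s, or the peroxide runs out early, the fit may instead show a smaller slow amplitude. The most robust comparison is the initial slope of the slow component, its amplitude multiplied by its rate constant, which should fall by about half.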